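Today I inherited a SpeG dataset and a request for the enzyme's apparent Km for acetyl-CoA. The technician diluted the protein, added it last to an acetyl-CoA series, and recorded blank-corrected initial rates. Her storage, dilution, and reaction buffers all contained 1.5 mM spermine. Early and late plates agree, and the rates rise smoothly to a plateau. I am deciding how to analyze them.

Adding SpeG last would worry me if it came from polyamine-free buffer, because unprimed enzyme can appear far less efficient. Here it sat in the assay's own spermine concentration from storage onward, so it never lacked polyamine. I have no reason to repeat the plates. I will fit v = Vmax·A/(Km + A), with A as the acetyl-CoA concentration, and inspect the residuals as usual. Then I will report the apparent Km at 1.5 mM spermine, together with the buffers and order of addition.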